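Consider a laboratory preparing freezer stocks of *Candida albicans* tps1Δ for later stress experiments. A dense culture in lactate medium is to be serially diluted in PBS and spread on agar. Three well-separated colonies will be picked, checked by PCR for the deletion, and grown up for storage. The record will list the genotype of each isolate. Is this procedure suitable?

These plates supply colonies to pick, and no conclusion rests on their number. Lactate-grown tps1Δ does lose viability in PBS. That matters when counts are used to compare stress survival, because an unstressed control need not cancel the loss. Here, whatever its cause, the loss merely leaves fewer colonies to choose from, and PCR will still show whether each carries the deletion. A comparison of diluents would add nothing to that answer. Use PBS as planned, spread several dilutions, and pick from whichever plate gives enough separate colonies.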